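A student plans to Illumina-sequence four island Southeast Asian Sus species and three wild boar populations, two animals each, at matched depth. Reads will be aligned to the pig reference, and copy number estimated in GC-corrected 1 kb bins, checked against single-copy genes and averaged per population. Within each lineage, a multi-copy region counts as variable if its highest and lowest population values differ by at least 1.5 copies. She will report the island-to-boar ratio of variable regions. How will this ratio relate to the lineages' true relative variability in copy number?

The signal begins as copies in each animal's DNA and becomes reads in roughly proportional numbers. Matched depth and GC correction limit distortion at this stage. At alignment, some island reads may be left behind because the reference is Sus scrofa. These species are close relatives, however, and scaling to single-copy sequence absorbs uniform loss. Unusually divergent copies, or sequences absent from the reference, can still be missed, but this should mainly affect particular loci.

Averaging two animals then discards individual differences while retaining some sampling noise, in the same way for both lineages. The next step treats them unequally: only the highest and lowest values are kept, from four island populations but only three boar populations. A range grows with the number of values drawn, even when the underlying spread is identical. Four populations offer six pairs that could differ by 1.5 copies, whereas three offer only three.

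For roughly normal variation, the expected range is about 2.06 standard deviations with four values and 1.69 with three. The threshold can magnify that gap. If both lineages have a standard deviation of one copy, roughly 71% of island regions and 54% of boar regions pass, giving a ratio of 1.3. At half a copy, roughly 15% and 9% pass, giving about 1.7. The ratio approaches two when passing is rare, and approaches one only when nearly everything passes. The single-copy check cannot reveal this, because it happens even with perfect copy estimates.

The reported ratio will therefore most likely overstate the island lineage's relative variability, by roughly 1.3- to 2-fold if the lineages are actually similar. The student should count variable regions in each of the four possible trios of island species and compare the mean count with the boar count, or compare per-region sample variances over a common set of regions.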